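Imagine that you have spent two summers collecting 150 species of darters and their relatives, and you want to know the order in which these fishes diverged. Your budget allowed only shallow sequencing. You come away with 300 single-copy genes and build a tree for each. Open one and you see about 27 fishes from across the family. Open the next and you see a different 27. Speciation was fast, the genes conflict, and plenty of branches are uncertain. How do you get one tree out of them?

Most of you would reach for hybrid weighted ASTRAL, since it plays down doubtful quartets. But do the division first. One minus 27 over 150 is 82% missing.

When genes randomly lack a fifth to three fifths of the species, your instinct is right, and it beats plain ASTRAL-III. At four fifths, the order can flip, even with error-ridden gene trees. Nobody knows why. The programs also search differently, so the weights may be innocent.

For these fishes, then, take the untouched gene trees, run Asteroid, unweighted ASTER and ASTRAL-III, and see which clades conflict. Asteroid is usually the strongest of that trio. Once over nine tenths are missing, ASTRAL-III can struggle too, and you should supply Asteroid's splits to its search.

Now suppose each gene had turned up in just one clade. You would then prefer support-weighted ASTRID. So always ask both how much is absent and where.

These boundaries come from slim evidence. You can test them by simulating genes on a known tree, imposing your gaps, and seeing which method gets closest.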